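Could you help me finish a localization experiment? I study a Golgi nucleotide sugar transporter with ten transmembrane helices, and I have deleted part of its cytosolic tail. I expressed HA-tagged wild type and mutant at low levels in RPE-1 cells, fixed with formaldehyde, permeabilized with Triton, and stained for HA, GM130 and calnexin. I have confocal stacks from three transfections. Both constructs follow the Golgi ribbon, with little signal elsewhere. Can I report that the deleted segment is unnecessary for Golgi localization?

Your fixed images suit this question, and ordinary colocalization analysis should answer it.

Staining can hide a targeting defect when a protein cycles between cytosol and membranes. Detergent can wash out the unbound molecules, leaving a small bound remnant that looks like normal localization. Your transporter, however, crosses the bilayer ten times and has no soluble pool. Copies that missed the Golgi would sit in another membrane, such as the ER or cell surface, where your stain should reveal them.

1. Select cells over the same low range of HA intensity for both constructs, because overexpression can back protein up in the ER.
2. Confirm that acquisition settings match and that the Golgi is not saturated. Subtract background, using untransfected cells to gauge nonspecific HA staining.
3. Hide the construct names, outline each cell, and calculate the Pearson correlation of HA with GM130 and with calnexin. About 20 to 30 cells per construct, spread over your three transfections, is a reasonable start.
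4. Inspect those cells for a nuclear rim, a surface outline or scattered puncta, which would suggest delivery elsewhere.
5. Average within each transfection, and report the difference between mutant and wild type with its confidence interval, treating transfections as the replicates.

Experience with fixatives varies among labs and proteins, so make the usual quality check that both markers look well preserved and that wild type stains consistently across coverslips.

If the numbers agree with what you see, write that the deleted segment is not required for steady-state Golgi localization in RPE-1 cells under these conditions. You do not need to rebuild the constructs for live imaging. Whether the mutant still transports its substrate is a separate question that needs an activity assay.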